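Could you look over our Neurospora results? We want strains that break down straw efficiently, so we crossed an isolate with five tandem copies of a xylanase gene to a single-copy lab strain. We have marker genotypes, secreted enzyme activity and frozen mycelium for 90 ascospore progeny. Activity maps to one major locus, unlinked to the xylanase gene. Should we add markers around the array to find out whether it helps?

Spend the money on quantitative PCR. Extra markers would only refine ancestry, and progeny can inherit the isolate's flanks with a shortened or lengthened array between them. Enough copy loss can make a useful amplification vanish from a scan.

Using the frozen mycelium, measure xylanase copies in all 90 against a single-copy gene, calibrating to your lab strain. Split the progeny by their major-locus allele and estimate activity per added copy, with a confidence interval, in each group. Examine both before dismissing the array, because only one may respond.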